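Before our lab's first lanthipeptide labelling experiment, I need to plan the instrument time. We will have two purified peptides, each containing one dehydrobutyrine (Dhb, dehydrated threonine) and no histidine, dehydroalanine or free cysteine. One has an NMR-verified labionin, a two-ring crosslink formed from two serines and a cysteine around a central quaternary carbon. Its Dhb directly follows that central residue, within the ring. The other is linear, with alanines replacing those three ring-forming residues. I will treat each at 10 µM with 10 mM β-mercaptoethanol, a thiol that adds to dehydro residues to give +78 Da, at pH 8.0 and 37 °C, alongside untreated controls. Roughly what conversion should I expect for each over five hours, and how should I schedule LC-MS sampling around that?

Let's start with the linear peptide, since it is easier to estimate. From general chemistry, Dhb is a sluggish acceptor, because its methyl group hinders attack and its nitrogen donates electron density into the double bond. Only a few percent of the mercaptoethanol is thiolate at pH 8. If I guess an apparent rate constant of 0.0001 to 0.001 per molar per second, five hours gives roughly 2 to 20% conversion.

Can we carry that over to the labionin peptide? Its crosslink is saturated and should survive these conditions, so I don't expect a second addition site. Its thioether could oxidise, but that gives +16 Da, which you would distinguish easily. With a thousandfold excess, thiol consumption won't separate the peptides either.

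The quaternary carbon makes it tempting to predict shielding and an even slower reaction. But it sits four bonds from the carbon being attacked, so it need not block the approach. What it does more directly, together with the ring, is restrict the backbone on either side of the Dhb. That matters because Dhb's low reactivity depends partly on geometry. Twisting the nitrogen out of conjugation would make the alkene more electrophilic, and converting its flat alpha carbon to a tetrahedral one could relieve ring strain. The alanine version has neither constraint. Lowering the barrier by just 3 kcal/mol would speed addition about a hundredfold, turning a half-life of a day into about fifteen minutes.

Twisting the Dhb carbonyl out of conjugation would instead slow things, and knowing the connectivity doesn't settle which happens. Still, hourly sampling risks missing the entire rise.

So I'd expect under about 20% for the linear peptide, with fair confidence, and tentatively bet on the labionin reacting much faster, possibly finishing within an hour. Take aliquots of both at 0, 2, 5, 15, 45, 120 and 300 minutes, acidifying and chilling each immediately so it cannot keep reacting in the queue. With untreated controls at the start and end, book eighteen injections as one batch.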